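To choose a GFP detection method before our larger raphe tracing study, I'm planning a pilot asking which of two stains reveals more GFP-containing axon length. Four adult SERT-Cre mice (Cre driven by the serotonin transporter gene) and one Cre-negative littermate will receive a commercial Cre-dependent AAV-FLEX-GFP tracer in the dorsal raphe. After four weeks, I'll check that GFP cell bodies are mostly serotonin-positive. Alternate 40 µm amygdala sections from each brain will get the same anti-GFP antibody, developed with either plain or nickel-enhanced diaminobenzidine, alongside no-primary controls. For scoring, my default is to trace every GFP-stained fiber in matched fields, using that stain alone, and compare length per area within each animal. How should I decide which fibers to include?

Let's see what the inclusion rule has to do. You want to know which stain reveals more GFP-containing axon, so the traced structures need to owe their staining to GFP, and both stains need comparable axons to work on.

My first thought is whether each fiber should also be shown to contain serotonin. But a GFP-filled axon counts for this question whatever its transmitter, and any off-target labeling is shared between alternate sections of the same brain. Your cell body check covers the general targeting. Requiring a second marker would just make the result depend on that marker's sensitivity, and could discard the faint fibers you're trying to compare.

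Then could nickel make things look like axons when they contain no GFP? That would matter, because it could win on background alone. The no-primary sections would expose endogenous peroxidase or nonspecific deposit, though, and the Cre-negative littermate, given the virus and both stains, would expose antibody cross-reactivity or leaky expression. So you can already see that failure if it occurs.

What about nickel simply making fibers darker and thicker? That would inflate stained area, but you're tracing length. If it joins faint fragments into a visibly continuous axon, that's the improvement you're looking for. Uneven innervation across the amygdala is handled by matched fields in alternate sections, and differences in injection success cancel within each animal. Four mice won't resolve a tiny advantage, but a tiny advantage would hardly drive your choice.

So I'd keep your default. Trace every stained profile with the form of an axon, smooth or varicose, using that stain alone and the same criteria for both methods, and compare length per area within each mouse.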